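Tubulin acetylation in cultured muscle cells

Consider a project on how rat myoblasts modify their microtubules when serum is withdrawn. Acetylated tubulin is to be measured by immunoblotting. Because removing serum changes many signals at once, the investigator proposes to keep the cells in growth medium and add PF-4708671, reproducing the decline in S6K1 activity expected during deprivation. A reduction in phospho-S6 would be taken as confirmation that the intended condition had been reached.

Treatments that silence the same kinase need not have the same consequences. PF-4708671 suppresses phospho-S6 in unstressed PC3 prostate cancer cells, where it raises S6K1 phosphorylation at Thr389 and diminishes tubulin acetylation. The stressor sulforaphane suppresses phospho-S6 in mouse embryonic fibroblasts, but there Thr389 phosphorylation declines and acetylation increases. Serum deprivation likewise increases acetylation in those fibroblasts. The proposed confirmation would thus be satisfied whether or not the drug reproduced the effect of deprivation on microtubules.

The inhibitor's effect on acetylation is not established outside PC3 cells, so in myoblasts it must be measured against the stress it is meant to replace.

1. Begin by trying serum withdrawal itself, since that is the subject of the project.
2. Before adopting the inhibitor, divide one batch of myoblasts among four conditions: deprived cells, serum-fed controls given the same medium changes, inhibitor-treated cells, and vehicle controls.
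3. Take 10 µM PF-4708671 for 3 hours as a first setting, to be adapted to the cells. Harvest each control with its corresponding treatment.
4. Immunoblot for phospho-S6, acetylated tubulin and total tubulin.
5. Assess inhibition from phospho-S6. An increase in phospho-Thr389, if that site is examined, is compatible with a working inhibitor.
6. Normalise acetylated to total tubulin, and determine the direction of change from each matched control.

The decisive observation is whether acetylation diverges when both treatments have suppressed phospho-S6. If it does, the drug is not a mimic of serum withdrawal in these cells.

The inhibitor result also needs accurate wording. A compound that changes both the activity and the phosphorylation of a kinase cannot be presumed to preserve its non-catalytic roles. Any change should be called an effect of PF-4708671, without assigning it to lost catalysis. Conclusions about how myoblasts respond to deprivation should be drawn from the deprived cultures.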